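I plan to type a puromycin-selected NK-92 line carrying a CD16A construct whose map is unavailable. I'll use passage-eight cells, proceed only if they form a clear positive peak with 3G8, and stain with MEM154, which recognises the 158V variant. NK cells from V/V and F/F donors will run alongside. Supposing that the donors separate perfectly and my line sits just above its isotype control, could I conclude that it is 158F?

Best answer: Most people would ask whether the transgene had been silenced, but your 3G8 requirement covers that.

My concern is that your controls and your unknown are different kinds of cell, and your conclusion rests on something not showing up. Conditions that suffice for one population can fall below another's threshold, hiding a capacity that it really has. Embryonic neurons do this on stripes of a guidance protein. A coating that repels one type leaves another looking indifferent, probably through too little signalling, although that second type gathers on stronger stripes.

Your donor cells are the easy population, with CD16 staining some ten to a hundred times that of NK-92 transfectants. They show that the vial works, but cannot show that it would find V on your line. You could end up calling a V line F.

So no, you couldn't. NK-92 cells expressing 158V can be plainly 3G8-positive and still barely stain with MEM154, probably because they display so little receptor. Report "CD16A-positive by 3G8; residue 158 undetermined", then amplify and sequence the line's cDNA, covering positions 48 and 158. Run untransfected cells too, since they have endogenous FCGR3A, along with a control lacking reverse transcriptase. If the sequence says V, faint MEM154 staining does not contradict it.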